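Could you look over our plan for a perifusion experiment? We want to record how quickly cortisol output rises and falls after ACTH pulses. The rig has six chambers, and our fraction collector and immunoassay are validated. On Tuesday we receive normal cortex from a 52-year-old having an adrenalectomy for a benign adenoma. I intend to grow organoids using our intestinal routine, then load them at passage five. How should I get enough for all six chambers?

A weak trace from that plan could be mistaken for a poor ACTH response when you had simply lost the cells. In intestinal-style Matrigel domes, adult adrenocortical cells grow adherently and most are lost at passaging. Let them self-assemble in suspension, and load by passage three, because expansion then drops.

Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature and wash twice. Digest minced cortex in collagenase I (1,000 U/mL, 30 minutes, 37°C), quench with 10% serum and strain at 70 µm. Seed 30,000 cells per well without matrix.

Feed every three days, keeping the aggregates. Use advanced DMEM/F-12 containing B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632, plus WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100), in ng/mL.

Start extra wells to cover six chambers. Support for this method comes from one laboratory, so confirm that ACTH raises cortisol in a spare well before loading.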